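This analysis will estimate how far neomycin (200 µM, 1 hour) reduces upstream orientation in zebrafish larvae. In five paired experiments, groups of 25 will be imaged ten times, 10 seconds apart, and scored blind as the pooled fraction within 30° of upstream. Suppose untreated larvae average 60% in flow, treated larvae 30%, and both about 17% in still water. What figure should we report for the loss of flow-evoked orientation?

Larvae pointing in random directions will sometimes face upstream by chance. A window of 30° on either side covers 60° of 360°, or 16.7%, which matches the still-water value in both groups. That agreement supports a common baseline and gives no sign that the chamber or the drug biases heading without flow. Flow therefore adds 43 percentage points in untreated larvae and 13 in treated larvae.

One possible concern is that the 30° cutoff discards information and could exaggerate or conceal a difference. This would matter most if many larvae sat just either side of the boundary, so that a small shift in heading produced a large change in score. Here, however, the fraction in the window falls by 30 points, most of the way to chance. That requires a substantial broadening of headings or many larvae ceasing to orient, and either is a real loss of upstream alignment. A different window could shift the exact percentage, but is very unlikely to remove or reverse the effect. The cutoff simply needs to be stated as part of the measure.

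The flow-evoked component lost is thus (43 − 13)/43, or about 70%. The raw fall from 60% to 30% is a 50% reduction, but that calculation includes chance alignment in the denominator and so answers a different question. Some remaining orientation is reasonable, since vision, touch and any surviving hair cells can still supply cues.

The figure to report is a loss of about 70% of flow-evoked orientation, defined as the fraction within 30° of upstream above the still-water baseline. It should be accompanied by the underlying values of 60%, 30% and 17%, with a confidence interval calculated from the five paired experiments.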